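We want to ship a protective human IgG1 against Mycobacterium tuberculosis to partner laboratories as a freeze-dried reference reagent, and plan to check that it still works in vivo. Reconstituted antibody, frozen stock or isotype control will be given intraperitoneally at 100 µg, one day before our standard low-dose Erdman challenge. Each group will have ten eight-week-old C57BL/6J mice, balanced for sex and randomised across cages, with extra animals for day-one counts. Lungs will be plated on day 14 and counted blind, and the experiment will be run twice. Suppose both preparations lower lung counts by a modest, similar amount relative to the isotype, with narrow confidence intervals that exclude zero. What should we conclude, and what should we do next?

That result would support the conclusion that the freeze-dried antibody retains protective activity in this model. The isotype accounts for nonspecific effects of human IgG, while randomisation, day-one counts, blinding and repetition make cage effects or uneven infection unlikely explanations. Human IgG1 engages mouse Fc receptors, and although mice can respond against it, neither that response nor the early endpoint would have prevented the effect you observed. A modest reduction is also plausible for an antibody against tuberculosis, and the frozen stock shows that it is no sign of damage in itself.

Equal potency is a less secure conclusion. If drying had inactivated half the antibody, lung counts would reveal it only if 50 µg protected measurably less than 100 µg. Nothing you describe establishes that. The effect could be modest because antibody can influence only part of the early infection, with both preparations already at that ceiling. Narrow intervals would not resolve this, since a plateau can be measured very precisely. I cannot tell whether your dose is saturating, but the risk matters if partners use lower doses or calibrate their assays against this material.

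You should therefore report that the reconstituted antibody lowers day-14 lung burden at 100 µg by an amount similar to frozen stock, giving the direct difference between them with its confidence interval. Before release, titrate the two side by side in an antigen-binding assay, which should expose a substantial loss of binding activity without using more mice. If the curves agree, ship the lot with both results and the reconstitution instructions you used.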